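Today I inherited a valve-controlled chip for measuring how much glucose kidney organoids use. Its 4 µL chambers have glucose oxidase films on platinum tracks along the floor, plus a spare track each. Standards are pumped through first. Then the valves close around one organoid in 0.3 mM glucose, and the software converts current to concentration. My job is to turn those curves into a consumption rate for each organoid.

Closing the valves also traps the hydrogen peroxide that the film produces. Since that is what generates current, the software could show steady glucose while the organoid depletes it.

Not every device suffers badly, so my priority is testing this one. I'll coat the spare track with enzyme-free hydrogel and record occupied and empty chambers for the full assay time. A negligible spare-track signal and accurate empty chambers would justify the software's conversion.

Given substantial interference, I'll describe glucose amount g and peroxide amount p by dg/dt = −kg and dp/dt = kE·g − kP·p. Background-subtracted current then follows a·exp(−kP·t) + c·exp(−kt), after multiplication by the remaining volume fraction if water escapes. Trapping peroxide alone gives me kP, and several hours with an organoid gives me k.

For a thin film collecting half its peroxide, the enzyme constant kE is about S/(F·V0), using calibration slope, Faraday's constant, and chamber volume. Consumption is (k − kE)·g0·exp(−kt), with g0 equal to 1.2 nmol.

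I'll recalibrate afterward and assay recovered liquid, because this lightly tested model assumes first-order uptake and ignores peroxide removal by cells.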